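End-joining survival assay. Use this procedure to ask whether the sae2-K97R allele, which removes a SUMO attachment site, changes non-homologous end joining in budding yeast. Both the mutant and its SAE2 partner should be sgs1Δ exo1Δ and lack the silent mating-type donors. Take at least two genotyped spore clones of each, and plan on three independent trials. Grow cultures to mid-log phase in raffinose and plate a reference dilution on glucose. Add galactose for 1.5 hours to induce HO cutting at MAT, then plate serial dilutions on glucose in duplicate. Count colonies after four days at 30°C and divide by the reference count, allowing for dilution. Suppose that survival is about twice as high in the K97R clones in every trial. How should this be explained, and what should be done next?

I start by asking what lets a cell form a colony here. Without the silent donors it cannot repair MAT by gene conversion, so it must either rejoin the break or never have been cut. Glucose shuts off HO, allowing precise rejoining to count as survival.

Could K97R simply leave more cells uncut? As a rough illustration, if 95% of cells are cut and 10% of those rejoin, survival is about 15%. To double that through escape alone, cutting would have to fall to about 80%, a fourfold increase in uncut cells. A smaller difference would suffice if rejoining were much rarer, but these resection-impaired strains should retain joinable ends well. HO cutting after raffinose growth is normally fast and extensive, and Sae2 acts after cleavage, with no evident role in galactose induction. A consistent cutting defect across separate spore clones therefore seems unlikely.

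I also consider that sgs1Δ exo1Δ cells are sick and can acquire suppressors. However, each culture's reference plating corrects for its baseline viability, and a chance suppressor is unlikely to track with K97R through independent clones. Division during the pulse cannot supply a twofold difference either, since one strain would need a whole extra doubling in 90 minutes.

I would interpret the result as increased end joining in K97R. The likely explanation is that SUMO attachment helps Sae2 promote Mre11-dependent end clipping, so its loss leaves ends available to Ku and ligase IV for longer. Next I would delete DNL4 in both strains, expecting survival to collapse to a similar low level, and use qPCR across MAT to confirm equal cutting and follow rejoining. I would then measure resection near the break and Sae2 abundance, and test whether restoring SUMO by fusion reverses the effect, since a lysine substitution alone does not prove that the missing modification is responsible.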